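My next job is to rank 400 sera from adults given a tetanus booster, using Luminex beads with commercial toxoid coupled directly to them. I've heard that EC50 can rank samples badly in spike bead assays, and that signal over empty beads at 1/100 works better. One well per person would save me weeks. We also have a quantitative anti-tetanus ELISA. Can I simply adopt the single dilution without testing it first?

The natural first choice would be EC50, and I can't assume that it fails here. Its poor ranking, and the success of signal readouts, are established for infected adults' plasma on Luminex beads with anti-His-captured SARS-CoV-2 spike. The likely cause is that EC50 ignores widely varying plateau heights. My antigen, coupling and vaccine sera all differ, so I need to check.

I'll titrate about 20 weak to strong sera in duplicate, in eight fourfold steps from 1/25, with antigen-free beads in each well. I'll overlay the curves unscaled. If strong sera hit one ceiling, I'll first try diluting further.

Then I'll calculate EC50, log(toxoid-bead signal / empty-bead signal) at 1/100, and background-subtracted area under the curve over a common log-dilution range. I'll compare each with the ELISA by Spearman correlation, excluding poor fits and points suppressed by excess antibody. A shared plateau with sideways shifts, or clean fits that track the ELISA, would keep EC50 appropriate.

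The pilot comes first, and I'll adopt the single well only once it agrees well with the ELISA.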